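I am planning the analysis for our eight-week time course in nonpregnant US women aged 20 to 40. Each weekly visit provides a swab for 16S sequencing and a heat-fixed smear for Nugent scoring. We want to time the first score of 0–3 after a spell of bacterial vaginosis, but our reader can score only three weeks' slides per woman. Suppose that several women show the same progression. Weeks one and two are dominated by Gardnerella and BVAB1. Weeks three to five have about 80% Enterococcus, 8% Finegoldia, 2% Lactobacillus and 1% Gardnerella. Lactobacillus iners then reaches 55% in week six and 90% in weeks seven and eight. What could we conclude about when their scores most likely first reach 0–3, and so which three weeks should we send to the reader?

My first instinct is week six, when Lactobacillus takes over, which suggests sending weeks five to seven. But Nugent scoring counts shapes per field, so I need to ask what the earlier slides would look like.

Weeks one and two should score high, with Gardnerella supplying small gram-variable rods and BVAB1 potentially supplying curved ones. By week three, both have largely gone. Enterococcus and Finegoldia are gram-positive cocci, which earn no points. A smear containing only recognised cocci would score 4 for absent lactobacilli, 0 for small rods and 0 for curved rods, giving 4 + 0 + 0 = 4. That is already just one point from the target.

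Does scarce Lactobacillus keep the score there? Not necessarily, because 2% of a dense population can be visible. Five lactobacilli and two Gardnerella per field, without curved rods, would score 1 + 2 + 0 = 3. If both fell in the same abundance band, the total would be 4. Read percentages cannot settle that difference. There is also a risk that elongated enterococci, in pairs or chains, are counted as gram-positive rods, lowering the score further. A score of 0–3 could therefore appear well before Lactobacillus dominates.

Could the crossing instead be late? L. iners can look short and gram-variable, so week six might remain intermediate. That weakens week six as a sure endpoint, but it does nothing to exclude week three. If I sent weeks five to seven and all were low, I would have missed the transition entirely.

On balance, I lean towards week three, when the morphotypes that drive high scores collapse. My confidence is only around even, with week six the main alternative, and sequencing alone cannot establish either date.

I would send weeks two, three and four, having week three read first as a precaution. If it scores 0–3, its neighbours establish the fall and whether it persists. If it scores higher, I would spend the remaining two readings on weeks five and six instead. I would not interpret a low score during Enterococcus dominance as Lactobacillus recovery.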